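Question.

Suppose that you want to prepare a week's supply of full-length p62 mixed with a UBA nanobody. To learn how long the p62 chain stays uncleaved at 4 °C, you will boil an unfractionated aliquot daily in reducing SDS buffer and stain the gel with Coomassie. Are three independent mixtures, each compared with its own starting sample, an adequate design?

Model answer. A polymer is being mixed with a binder, and even binding far from the assembly interface can change particle size. One UBA nanobody breaks up p62 oligomers by an unknown mechanism, moving the protein from the size-exclusion void to near a PB1 mutant. Anyone sampling just the void would mistake that for loss.

Disassembly may happen here too, but it distorts recovery only if material is selected by size. These aliquots contain everything, and SDS separates the subunits anyway. An uncleaved chain gives the same band whatever its former state. Keep the three mixtures, load equal volumes, and follow the full-length band and any fragments over the week.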